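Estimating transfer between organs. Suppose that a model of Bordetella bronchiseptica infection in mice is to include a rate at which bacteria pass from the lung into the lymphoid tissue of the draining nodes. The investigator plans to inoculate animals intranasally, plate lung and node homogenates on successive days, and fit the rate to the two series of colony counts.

A fitted rate describes arrival in whatever material was sampled, and a node homogenate includes the capsule and any adherent tissue. The distinction matters in the related species B. pertussis, some strains of which yield a hundred or more colonies from a young mouse's nodes on day 5 while being seen only at the surface or outside. Whether B. bronchiseptica does the same needs checking before the model's compartments are named.

On each sampling day, reserve matched nodes for histology. Stain for the organism and for B and T cells, scan full sections at several depths, and count the two lymphocyte zones, the capsular region and the external tissue separately. Judge the sampling by E = C × f, where C is colonies per node, f is the fraction of node volume imaged, and E is the number of sightings expected if those bacteria were internal. When E is only one or two, an empty interior calls for further sections.

Include an entry term where intact bacteria are seen within the lymphocyte zones. Otherwise, fit the counts as transfer to a node-associated pool.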